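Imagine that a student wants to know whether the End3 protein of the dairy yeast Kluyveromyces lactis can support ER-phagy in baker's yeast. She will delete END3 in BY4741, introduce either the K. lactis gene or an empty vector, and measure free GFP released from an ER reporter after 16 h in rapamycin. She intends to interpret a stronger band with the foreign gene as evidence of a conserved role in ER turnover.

Free GFP accumulates when living cells deliver tagged ER to the vacuole, so the band reflects survival as well as ER-phagy.

**Why could apparent rescue mislead her?**
Fresh end3Δ cells are too damaged for analysis after 16 h in rapamycin. The foreign gene could strengthen the band just by keeping them alive. She should first count dead cells in two independent knockouts, with each plasmid, after 3 and 16 h at 200 ng/mL.

**Could she use the healthier library strain?**
She should plan from fresh knockouts. The library strain's vigor is suspected to come from a suppressor, and the difference itself rests on unmeasured observations of one strain.

**What if the empty-vector cells die?**
She should deplete degron-tagged End3 and Pan1 with 250 μM auxin for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h. Vehicle, pre-rapamycin and auxin-treated wild-type controls are needed. Joint depletion prevents the usual rise, but rescue by End3 alone is untested. She should therefore try undegradable native End3 first, and test the foreign gene only if that restores the rise.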